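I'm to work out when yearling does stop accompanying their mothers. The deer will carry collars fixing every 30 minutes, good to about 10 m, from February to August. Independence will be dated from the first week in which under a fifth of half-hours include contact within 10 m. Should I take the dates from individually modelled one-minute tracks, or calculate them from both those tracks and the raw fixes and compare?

The date depends on an absolute level of closeness between two separately reconstructed records. Reconstruction moves each record slightly, without regard to its partner. Where the allowed distance is about the size of the noise, this can lower the measured level with no change in the real relationship, and anything triggered by that level will fire too soon.

A mother and yearling are just the sort of pair with many contacts at stake. Interpolation is good at revealing occasional meetings, but between constant companions it can lose more than it finds, probably because their smoothed tracks no longer pass through the fixes. Letting any close minute count isn't a sure defence, as an offset can last the half-hour. I might declare a yearling independent while she still follows her mother. I can't tell beforehand which pairs would be affected.

I'll take the second course. For each pair I'll plot weekly raw and interpolated rates, both in half-hour units, and inspect the predicted separations wherever the fixes show contact. I'll also see how the dates move at 5 and 15 m. If only the interpolated curve drops below a fifth, I'll report both curves and mark that date as unresolved, while still using the predictions to find brief reunions later on.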